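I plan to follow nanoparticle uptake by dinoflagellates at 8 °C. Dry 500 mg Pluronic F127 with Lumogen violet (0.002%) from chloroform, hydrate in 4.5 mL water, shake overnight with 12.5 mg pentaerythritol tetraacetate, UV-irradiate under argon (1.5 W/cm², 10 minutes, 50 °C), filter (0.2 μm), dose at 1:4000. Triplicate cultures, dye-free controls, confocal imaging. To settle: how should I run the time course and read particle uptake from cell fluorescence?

Cell fluorescence reports particle uptake only while the dye stays in the particles. F127 micelles form because their poly(propylene oxide) blocks dehydrate on warming, and even at 10 wt% they come apart below about 17 °C. Here the cultures are at 8 °C, and the 1:4000 dilution leaves roughly 0.0025% polymer, far below the concentration needed for micelles in the cold. Sea salt favours micelle formation, but not enough to close that gap.

This would matter little if the UV step locked the cores with a crosslinked network. However, pentaerythritol tetraacetate is a saturated ester with no double bonds to polymerise. The reagent that forms such a network is pentaerythritol tetraacrylate. As written, the preparation gives ordinary micelles, which will dissociate on dosing.

The released Lumogen violet is hydrophobic and will partition into membranes, lipid droplets and plasticware. Cells could therefore brighten over time without taking up any particles. Dye-free controls only correct for autofluorescence, and confocal sections cannot tell whether internal dye arrived in a carrier.

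The first job is to check the bottle, in case the name was simply copied wrongly. If it is the acetate, remake the batch with tetraacrylate. Confirm by light scattering that particles persist at 8 °C, where an uncrosslinked preparation should lose its micelle peak, and use cold ultrafiltration to check that the dye is recovered with them.

With a batch that passes, sample at about 0, 15, 30, 60, 120 and 240 minutes. Wash in cold medium, take z-stacks at fixed settings, and average background-subtracted intracellular intensity for each culture, alongside a matched free-dye control.

Fluorescence from the tetraacetate preparation cannot be read as particle uptake, so run the time course only once the cores are crosslinked.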